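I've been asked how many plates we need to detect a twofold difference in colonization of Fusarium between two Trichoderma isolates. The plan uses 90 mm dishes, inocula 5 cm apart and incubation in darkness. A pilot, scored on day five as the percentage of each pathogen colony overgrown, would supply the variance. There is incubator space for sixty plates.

Before calculating anything, I notice that an area is standing in for a quantity. Wherever growth can thicken or pass out of sight, the quantity can double while the area stays put. Here, one isolate could advance under the Fusarium, or make a heavier mat on top, without raising its score. Even sixty plates might then give us a very precise tie between unequal colonizers.

So the pilot has to count Trichoderma DNA. I'll harvest each entire pathogen colony down to the agar, overgrowth included, then weigh it, homogenize it and extract a weighed portion. Absolute qPCR, with specific primers for a target that is single-copy in both isolates, will give copies that I can scale to the whole colony. I'll calculate the plate number from the between-plate standard deviation of log10 copies, taking 0.30 as the difference to detect.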